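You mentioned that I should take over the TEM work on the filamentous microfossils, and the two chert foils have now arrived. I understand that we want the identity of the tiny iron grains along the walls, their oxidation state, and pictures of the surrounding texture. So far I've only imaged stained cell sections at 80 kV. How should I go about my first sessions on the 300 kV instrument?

Spend your first session on a practice specimen with an experienced operator, because quartz can turn amorphous within seconds under a focused 300 kV beam. Learn double tilting, diffraction and STEM, and calibrate the camera length on gold. Then work on one foil, keeping the other in reserve.

1. Ask which areas are thinnest, and get the preparation images to locate the walls. Skip plasma cleaning the foils, since it removes fossil carbon.
2. Photograph the texture first with a spread beam. Unlike in stained sections, darkness often reflects crystal orientation, so use quick HAADF STEM images to find the iron grains, which appear bright.
3. Measure oxidation state next, before the beam alters it. Use EELS with a defocused probe at the iron L edges, near 708 eV, on areas thinner than about 50 to 80 nm. Compare with ferrous and ferric standards, and repeat short acquisitions to check for change.
4. Deliberately amorphize the overlapping quartz, whose reflections and double diffraction confuse indexing. It usually fades before greenalite or siderite, but test an expendable grain. Use a moderately spread beam until quartz gives only a halo, checking that the grain's spots stay unchanged. If they fade too, use low dose on grains spanning the foil.
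5. Identify the grains by nanobeam diffraction, ideally along two or three zone axes. For greenalite, seek both the 7.2 Å basal spacing, which related silicates share, and the roughly 23 Å superlattice.
6. Collect EDS maps last, since they need a high dose. They help separate oxides, sulfides, carbonates and silicates, though amorphized quartz still contributes silicon and oxygen.

If the quartz damages before step 4, reduce the current and exposure. If EELS is unavailable or the foils are too thick, synchrotron STXM can give the oxidation state. Mark every analysed grain on an overview image, and always focus on an expendable area nearby.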